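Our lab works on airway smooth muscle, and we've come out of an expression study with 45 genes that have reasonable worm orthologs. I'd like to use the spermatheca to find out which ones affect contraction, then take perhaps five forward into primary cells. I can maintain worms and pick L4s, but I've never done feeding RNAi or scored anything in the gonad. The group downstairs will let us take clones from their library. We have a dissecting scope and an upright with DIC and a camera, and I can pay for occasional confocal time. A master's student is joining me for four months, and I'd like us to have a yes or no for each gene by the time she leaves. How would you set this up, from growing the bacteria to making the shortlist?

I'd screen for embryos trapped in the spermatheca by DIC. Spend three weeks practising counts and filming on empty vector and plc-1, which traps strongly, then include both in every batch.

Sequence the clones, grow overnight in LB with ampicillin, and seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin. After overnight induction, add bleach-synchronised L1s and grow at 20°C for about 70 hours, until controls carry eggs. Mount in azide and promptly score 50 animals blind for occupied spermathecae. If a clone prevents normal development, start feeding at L3 or L4.

Fifteen genes weekly gives three repeats in nine weeks. Call yes for those consistently above vector. Film the rest as you go, since a knockdown can count normally yet trap when immobilised, possibly because crawling helps expel embryos. Record five first ovulations each, ten if any look abnormal, on 5% agarose with 0.05 µm polystyrene beads, until exit or 30 minutes. Call no only if both assays match vector, remembering that no could mean weak knockdown. Unfilmed genes stay unresolved.

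Use the last month to film hits, and shortlist five with normal anatomy, defective transit and strong airway expression.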